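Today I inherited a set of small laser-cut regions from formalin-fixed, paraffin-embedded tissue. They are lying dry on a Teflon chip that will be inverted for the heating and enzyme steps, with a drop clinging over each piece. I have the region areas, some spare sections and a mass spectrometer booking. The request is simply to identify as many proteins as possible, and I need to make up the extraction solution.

My reflex would be 2 µL of 100 mM triethylammonium bicarbonate (TEAB) with 0.1% dodecyl maltoside. For hanging drops, the better start is 13 µL of plain 25 mM TEAB. The detergent is meant to stop adsorption, but Teflon probably binds little to begin with. Protein counts tend to peak at zero detergent, so a small dose is no safe compromise. Since not every lab sees this, I will use the spare sections to test its presence and absence, with at least five matched regions each and independent searches.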